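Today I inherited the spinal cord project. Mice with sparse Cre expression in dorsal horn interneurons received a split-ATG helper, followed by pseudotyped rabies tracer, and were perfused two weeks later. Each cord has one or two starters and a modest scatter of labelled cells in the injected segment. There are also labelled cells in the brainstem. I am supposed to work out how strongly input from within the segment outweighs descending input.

What worries me is how few segmental cells there are. Helper-infected neurons can make a trace of TVA without Cre, take up tracer directly and still stain negative for the tag. Neither split-ATG construction nor clean pseudotyping rules that out. With so few starters, these cells could account for everything I see locally.

I therefore need several Cre-negative littermates given the same batches, doses and coordinates, and sampled the same way. They must also survive two weeks, since an earlier harvest would underestimate the accumulating background. I expect their brainstems to be empty, but I will look.

With L for segmental cells excluding starters, D for brainstem cells and B for segmental cells in controls, my estimate is (mean L − mean B)/mean D. I will bootstrap mice in both groups for an interval.

Then I will try (L − Bmax)/D for each cord, using the highest control count. Any cord with L at or below Bmax stays in, described as locally indistinguishable from background. I will say segmental input dominates only if that survives.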